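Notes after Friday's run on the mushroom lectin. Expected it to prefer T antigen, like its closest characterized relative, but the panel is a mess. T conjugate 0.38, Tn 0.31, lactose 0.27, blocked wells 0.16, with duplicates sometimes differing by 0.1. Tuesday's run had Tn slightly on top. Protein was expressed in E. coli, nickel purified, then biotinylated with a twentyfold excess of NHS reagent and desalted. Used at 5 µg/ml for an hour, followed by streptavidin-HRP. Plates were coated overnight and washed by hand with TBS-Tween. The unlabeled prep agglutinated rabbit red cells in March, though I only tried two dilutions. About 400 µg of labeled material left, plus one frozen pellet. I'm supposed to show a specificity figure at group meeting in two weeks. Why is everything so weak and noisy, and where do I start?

My best bet is that biotinylation damaged the lectin, since my only evidence of activity predates labeling. Next come weak binding lost during hand washing, protein that has decayed since March, and poor labeling if Tris or imidazole was present. With this scatter, I can't rank T and Tn yet.

I'll start with twofold hemagglutination series of labeled and unlabeled protein at matched concentrations, purifying half the pellet if needed. If only the labeled material fails, I'll switch to anti-His detection or relabel at a three- to fivefold excess in PBS with galactose present. If both fail, I need fresh protein.

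Alongside that, I'll run one plate with asialofetuin (10 µg/ml), T, Tn and bare carrier, titrating lectin from 30 µg/ml down. Biotinylated peanut agglutinin will check the T coating and detection, and directly coated lectin will confirm its biotin. I'll also try premixing lectin with streptavidin-HRP at about 4:1 molar for 30 minutes, since a big gain would point to weak binding. Blocking with 1% clean BSA and four quick, identical washes should reduce the noise. If asialofetuin binds but T or Tn stays flat, I'll try both albumin and polyacrylamide versions, including at 4 °C, before calling either negative, since my lectin may need a different presentation.

Once signal reaches five times background, week two goes to triplicate titrations on three days. If the plates still fail, inhibiting hemagglutination with free T disaccharide, GalNAc and lactose will give me a specificity figure without any label.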